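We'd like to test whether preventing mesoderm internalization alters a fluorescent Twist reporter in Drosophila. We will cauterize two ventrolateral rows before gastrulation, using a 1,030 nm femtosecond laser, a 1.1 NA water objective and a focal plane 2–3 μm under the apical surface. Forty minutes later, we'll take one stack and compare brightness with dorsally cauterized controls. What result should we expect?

Your treatment is a physical connection that must bear a load, and you read its effect only afterwards. Connections that break along the way leave samples counted in a condition they have already escaped. Microbiologists face this when timing how long membrane bulges last on drug-treated bacteria. Perfusion tears some off, and these linger without growing, probably accounting for part of the longer lifetimes.

In your embryos, the contracting mesoderm will strain the link between ectoderm and vitelline membrane. Expect it to resist and then separate, allowing delayed invagination. I can't predict how Twist responds, but you would be testing a temporary delay. An unchanged reporter could wrongly persuade you that a sustained block has no effect.

The reason is your focal plane. Anchors made 2–5 μm below the surface are temporary, while those made at the contact between epithelium and membrane hold throughout invagination. Put the focus on the apical surface, as near the membrane as you can, along the whole row, with about 200 mW at the back aperture and 40 ms exposures. Add a time-lapse up to your final stack, since holding for that long needs confirming, and call an embryo blocked only if both rows stayed still and its mesoderm remained outside.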